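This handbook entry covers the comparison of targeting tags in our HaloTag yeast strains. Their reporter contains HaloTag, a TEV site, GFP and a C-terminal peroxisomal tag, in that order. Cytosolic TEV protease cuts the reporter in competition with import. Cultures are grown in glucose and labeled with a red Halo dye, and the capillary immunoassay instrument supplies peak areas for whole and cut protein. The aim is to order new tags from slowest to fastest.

Most people would first compare whole-protein peaks, but these undercount import because protease probably accompanies the folded reporter inside and keeps cutting.

1. Wash out free dye and image live cells at matched protease levels, since Halo released inside peroxisomes remains there.
2. Outline peroxisomes with GFP, because it keeps the tag.
3. Divide mean peroxisomal by mean cytosolic red signal, after background subtraction, to obtain the concentration ratio B.
4. Rank by imported fraction, f = Bv/(Bv + 1 − v), because amount depends on volume. Peroxisomes occupy about v = 0.0085 of the cell. Higher f indicates faster import.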